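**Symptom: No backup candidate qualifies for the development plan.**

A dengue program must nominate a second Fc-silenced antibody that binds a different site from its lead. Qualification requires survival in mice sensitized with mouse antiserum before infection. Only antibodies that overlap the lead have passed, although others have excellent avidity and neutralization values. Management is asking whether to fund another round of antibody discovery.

**Likely cause:** You may already own a suitable backup. Mouse antiserum appears to favor treatments that compete well with its particular antibodies. People produce a different range, against which rejected clones can work. More discovery using the same screen risks the same dead end.

**Action:** Requalify the existing panel with human serum before spending.

Source convalescent samples from at least two donors, each infected once with a serotype other than your challenge. Work out the dose of each in mice, allowing for several times the mouse-serum volume. Transfer serum a day ahead of sublethal infection and treat a day after infection. Accept the run if nonbinding Fc-silenced controls reach humane endpoints while positive-control and nonimmune-serum animals survive. Choose the backup from these results.

For supporting evidence, test whether 1,000 ng/mL of each clone cuts K562 infection by more than half at each donor serum's most enhancing dilution. When binding sites differ, such suppression is a better guide than avidity or neutralization.

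**Limits:** The halving rule is tentative, so verify it against survival. Passive transfer resembles infant disease from maternal antibodies and may not represent second infections.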